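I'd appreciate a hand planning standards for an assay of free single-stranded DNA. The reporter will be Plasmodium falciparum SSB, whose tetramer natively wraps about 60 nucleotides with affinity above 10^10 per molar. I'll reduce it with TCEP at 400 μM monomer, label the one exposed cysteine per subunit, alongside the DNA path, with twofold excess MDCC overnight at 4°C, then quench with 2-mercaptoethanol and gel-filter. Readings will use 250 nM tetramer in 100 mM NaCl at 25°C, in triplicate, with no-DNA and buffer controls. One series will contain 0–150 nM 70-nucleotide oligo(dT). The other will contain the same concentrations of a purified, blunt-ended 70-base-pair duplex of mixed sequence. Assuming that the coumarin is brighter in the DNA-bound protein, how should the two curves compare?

I'll follow the dye first. It should end up on the cysteine, with the excess quenched and removed by gel filtration. TCEP can consume maleimide, though, so some could be lost before reaching the protein. With 800 μM MDCC against 400 μM cysteine, it would take TCEP at several hundred micromolar or more to matter much. I'd keep it low or remove it, and check the dye-to-protein ratio. Moderate underlabelling would reduce the signal without changing which DNA produces it.

Next the labelled protein meets DNA, and I wonder whether four coumarins beside the binding path could obstruct it. They might weaken binding somewhat, but the native dissociation constant is below 0.1 nM, and at least 100 nM tetramer should remain free at the top standard. Even a hundredfold loss of affinity would leave about 90% or more of the oligo bound. A 70-mer accommodates one fully wrapped tetramer, so each addition should brighten a proportional amount of protein, reaching about 60% occupancy.

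Finally, could the duplex turn into single strands? SSB binding favours melting in principle, but opening 70 mixed base pairs at 25°C in 100 mM NaCl costs far more than binding two tetramers repays. Blunt ends offer only a few transiently frayed bases and no tail to load on. Leftover unannealed strands would register, but a few percent in a purified duplex would give only a few percent of the oligo(dT) slope.

I therefore expect the oligo(dT) curve to rise approximately linearly from 0 to 150 nM, with saturation beyond the range, near 250 nM if the protein is fully active. The duplex curve should stay essentially flat at the protein-only fluorescence, perhaps with a slight upward slope. I'd use the first as the standard, expressing unknowns as dT70 equivalents, and the second as the specificity control.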